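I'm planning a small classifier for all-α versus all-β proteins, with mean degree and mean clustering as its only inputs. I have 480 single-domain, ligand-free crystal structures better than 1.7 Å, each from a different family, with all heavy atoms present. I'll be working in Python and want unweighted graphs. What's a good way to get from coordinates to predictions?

Best answer. People will warn you about homologues leaking into the test set, but one structure per family largely takes care of that.

Spend your effort on the step where distances become edges. Any such conversion selects a length scale, and groups that differ at one scale can look the same at a larger one. Once you have averaged, nothing in the output tells you that the scale was wrong.

Your groups probably differ because short contacts make triangles in helices and few in sheets. Copy the common Cα cutoff of 7–8.5 Å and you'll get heavy overlap. You might then assume that you need features recording how far apart residues are in sequence.

Your two inputs are enough, and it's mainly the cutoff that needs changing. They separate the classes around 5.5 Å, though at 5.0 Å the graph is little more than a chain. Sweep 5.0 to 8.5 Å, finely between 5 and 6 Å, keeping chain neighbours. Choose the cutoff and fit a logistic regression on training proteins, then score each class on the rest.

For a more forgiving setup, use your heavy atoms to link only consecutive residues, hydrogen bonds (3.8 Å), hydrophobic side-chain carbons (5.0 Å), salt bridges (6.0 Å) and disulfides (2.2 Å). Separation then survives hydrogen-bond limits from about 3.4 to 5.0 Å.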